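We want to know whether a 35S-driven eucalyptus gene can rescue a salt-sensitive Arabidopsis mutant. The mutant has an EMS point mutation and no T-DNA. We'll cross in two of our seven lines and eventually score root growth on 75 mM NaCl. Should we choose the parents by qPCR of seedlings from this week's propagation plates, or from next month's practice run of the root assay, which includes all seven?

Best answer: People often fear silencing by 35S copies in a mutant's own T-DNA, but yours has none.

I'd be more concerned about committing generations of work to a measurement taken outside the test conditions. RNA levels reflect a balance of synthesis and breakdown, and stress can move either, whatever the promoter's reputation.

Your propagation plates might nominate parents whose transcript collapses on salt. The progeny could then remain sensitive, and you'd conclude that the eucalyptus gene can't substitute for the missing function. Strong 35S expression can be lost this way in Arabidopsis, although its frequency is unknown.

So use the practice run. Collect all seven lines and wild type from both its control and 75 mM plates, within the period when you'll score growth. Take at least three independent pools apiece, and normalise to genes that hold steady in salt. Cross the two lines with the most transcript on salt, noting how much of their control level they keep. If every line drops sharply, investigate the construct before crossing. Because the mutant may experience that dose as a harsher stress, repeat the paired measurement in the final homozygous plants before interpreting any failure to rescue.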